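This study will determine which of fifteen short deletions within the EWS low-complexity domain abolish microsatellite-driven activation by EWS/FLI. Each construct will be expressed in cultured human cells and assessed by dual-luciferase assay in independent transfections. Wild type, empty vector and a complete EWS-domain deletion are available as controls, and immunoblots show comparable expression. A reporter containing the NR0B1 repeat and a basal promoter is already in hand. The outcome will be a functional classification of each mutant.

Every mutant will be tested on about 1.6 kb of native NR0B1 promoter alongside the same repeat in isolation. Mutants nearly silent on the isolated repeat can match wild type in native context while retaining partial endogenous activity, although how often is unknown. Each reporter will be scored separately as (F_mutant − 1)/(F_wild-type − 1), where F is firefly/Renilla relative to empty vector. Only mutants within the complete deletion's range on both will be called inactive in these assays. Those activating just one will be called context-dependent. Endogenous depletion and rescue will check each class.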